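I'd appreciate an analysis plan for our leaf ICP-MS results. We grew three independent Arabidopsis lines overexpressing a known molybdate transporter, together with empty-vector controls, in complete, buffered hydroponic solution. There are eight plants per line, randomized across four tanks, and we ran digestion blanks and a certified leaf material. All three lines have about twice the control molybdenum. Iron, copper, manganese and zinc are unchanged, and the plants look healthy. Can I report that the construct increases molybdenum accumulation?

Compare each line's molybdenum directly with the controls from the same tanks, and take a consistent increase at face value. Agreement among independent lines is your strongest evidence that the construct is responsible.

High Mo with normal iron needs a different first reading in nutrient-sufficient budding yeast, which has no use for the element. There, on limited evidence, it can signal poor iron uptake or copper supply, with mitochondrial dysfunction as the main alternative. You have overexpressed a molybdate transporter in a plant that acquires Mo for its enzymes. That gives you a direct explanation, and nothing here calls for an iron-deficiency investigation.

1. Check the analytical run. Blanks should be far below the samples, the internal standard should be stable, and recovery from the certified material should meet your facility's limits. Make sure the highest samples lie within the calibration range.

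2. Subtract the blank, multiply by digest volume and any dilution factor, and divide by dry mass. Report micrograms of Mo per gram of dry leaf.

3. Fit log concentration with line as the factor of interest and tank as a block. Treat each plant as one observation, averaging any repeat injections. Use Dunnett's test to compare the three lines with the empty-vector control, and give fold changes with confidence intervals.

4. Compare plant dry weights, because smaller plants can have higher concentrations without containing more of an element. Present the other elements alongside Mo to show how specific the change is.

5. Confirm transgene expression in every line by RT-qPCR, and repeat the measurement in a separate planting.

If those checks hold, report that overexpression increases leaf molybdenum under your growth conditions. Leaves alone cannot distinguish greater uptake from greater movement out of the roots, so measure roots and calculate whole-plant content if you want to make that further claim.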